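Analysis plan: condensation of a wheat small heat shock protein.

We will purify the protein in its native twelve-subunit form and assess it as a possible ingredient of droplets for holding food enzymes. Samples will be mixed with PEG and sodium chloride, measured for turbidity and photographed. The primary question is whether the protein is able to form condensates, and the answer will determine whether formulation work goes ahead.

Aggregation of the native oligomer will not count as a final negative. The barrel-forming cyanobacterial protein IM30 aggregates under crowding but produces spherical droplets after disassembly. Whether the wheat protein behaves similarly is unproven, so the IM30 conditions serve as our starting point.

1. We will test 32 µM protein in 20 mM HEPES, pH 7.6, with 100 mM NaCl and 10% (w/v) PEG 8000. If droplets form, we will proceed without urea.

2. If aggregates form, we will examine the protein in 3 M urea, without PEG or salt, by light scattering for size and circular dichroism for folding. Should oligomers remain or the core unfold, we will titrate and select the lowest concentration that dissociates them while preserving the core.

3. We will repeat the assay with that urea concentration in the finished sample, which is the decisive comparison. For 100 µL at 3 M, we will mix 75 µL of 42.7 µM protein in 4 M urea with 25 µL of 40% PEG and 400 mM NaCl, both in assay buffer.

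4. Controls will contain protein with buffer only, with urea only, and with PEG and salt but no urea.

5. We will read turbidity at 350 nm after five minutes. Because aggregates and droplets both raise it, the primary outcome will be morphology by differential interference contrast microscopy after fifteen minutes, scored as clear, irregular or spherical.

6. We will cross-check with an assembly-defective mutant without urea, and use it to map protein, salt and crowder concentrations. Disassembly may not suffice, since even the IM30 mutant requires crowder and some salt.

Spheres will be reported as droplets, with no claim that they are liquid. We will issue a negative for the tested conditions only if the disassembled forms also fail. If the urea-free mutant gives droplets, it will advance to formulation.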